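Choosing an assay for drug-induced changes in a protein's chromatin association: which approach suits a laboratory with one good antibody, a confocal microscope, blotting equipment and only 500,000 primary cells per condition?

Use detergent pre-extraction followed by quantitative immunofluorescence. It washes out soluble protein, measures what remains in each nucleus, and needs only 20,000–50,000 cells per well.

Seed coated chamber slides, treat, and extract for two to five minutes on ice in CSK buffer (10 mM PIPES pH 6.8, 100 mM NaCl, 300 mM sucrose, 3 mM magnesium chloride) with 0.2% Triton X-100. Fix in 4% formaldehyde for ten minutes, then stain. Pipette gently, since extracted cells detach easily.

Include unextracted wells to distinguish altered retention from altered abundance. In a pilot, choose the shortest extraction that removes a soluble protein while leaving nuclei intact. Measure mean intensity within DAPI masks for at least 200 nuclei at fixed settings, using three or more donors or preparations as your replicates.

The alternatives suit different circumstances:

- Small-scale fractionation and blotting is better if the antibody only works on blots or the cells won't stay attached. Lyse 500,000 cells in 50 µL, compare equal cell equivalents of supernatant and pellet, and check separation with H3 and tubulin.
- Crosslinking before fractionation may help if extraction removes most nuclear signal, since weak or indirect binders can wash out, hiding a drug effect. Treat intact cells with the cleavable crosslinker DSP (1 mM in PBS, 30 minutes), quench with Tris, fractionate, and reduce with DTT before blotting. Washout varies between proteins and labs, so compare with uncrosslinked cells.
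- CUT&RUN with qPCR or sequencing is better if you need to know which loci change, and often works with 100,000 cells.

Conventional ChIP would stretch your cell supply. Since detergent resistance alone doesn't prove chromatin binding, confirm once that nuclease digestion followed by a moderate salt wash releases the signal. After crosslinking, release may be partial.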